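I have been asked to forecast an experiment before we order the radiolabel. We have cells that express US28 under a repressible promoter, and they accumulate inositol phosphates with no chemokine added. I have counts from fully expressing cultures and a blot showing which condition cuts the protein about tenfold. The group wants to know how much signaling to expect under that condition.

My forecast should be about half of the original signal. Dividing the counts by ten could put me fivefold too low, because US28 behaves as though it has a large receptor reserve even without ligand. A little receptor probably almost saturates something downstream, although that mechanism is unproven.

I can approximate the remaining signal as S = R(1 + K)/(R + K). Here R is the fraction of protein left, and K is the relative expression giving half the plateau signal. With both at 0.1, S is 0.55.

That K rests on little evidence, so I need my own curve. I will titrate expression widely, quantify protein against diluted lysate, and measure inositol phosphates as a fraction of incorporated label in sister wells. Then I will calculate S = (treated − background)/(untreated − background), fit K, and inspect the fit at the low end.

Background has to come from receptor-negative cells, since US28 too scarce to show on a blot can still signal strongly. If the group needs zero activity, I will recommend a knockout.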